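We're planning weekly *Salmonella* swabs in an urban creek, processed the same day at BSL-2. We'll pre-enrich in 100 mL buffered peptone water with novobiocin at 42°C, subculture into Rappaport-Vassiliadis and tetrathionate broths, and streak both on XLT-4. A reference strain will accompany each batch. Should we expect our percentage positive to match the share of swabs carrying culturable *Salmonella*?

**Best answer**

Each of your detection routes includes a strongly selective liquid stage. Where methods are alike at the point of failure, their errors line up. Eye scans illustrate this: collagen changes light's polarization so that intact tissue appears as a gap, and slice after slice "confirms" it because all rely on the same optics.

Your broths are those slices, so expect an underestimate. Evidence is limited, but a seventh or more of positives could go missing, with losses varying by season. Water-stressed cells possibly cannot tolerate either broth, which your healthy reference strain would never reveal.

Two negative broths don't justify a negative score, because the pre-enrichment can still yield *Salmonella* when plated directly. Streak it onto XLT-4 as you set up the broths, every week from the outset. Incubate at 37°C, check at 24 and 48 hours, and purify up to three suspects for agglutination or PCR. Record each route separately, and call the swab positive if any gives a confirmed isolate.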